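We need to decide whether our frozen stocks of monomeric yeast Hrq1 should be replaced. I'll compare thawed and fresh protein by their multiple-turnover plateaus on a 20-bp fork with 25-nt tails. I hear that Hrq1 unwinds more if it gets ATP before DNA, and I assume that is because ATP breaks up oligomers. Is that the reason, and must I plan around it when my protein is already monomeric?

Yes, plan around it, because purified monomer also unwinds about twice as much with ATP first. ATP does shrink Hrq1 oligomers, but that cannot account for the monomer's gain. Activation, protection while warm and avoidance of unproductive DNA binding all remain possibilities.

A DNA-first assay alone could make sound stock look feeble. Test fresh and thawed protein in both orders, preincubating for 5 min at 37 °C with magnesium present (final: 100 nM Hrq1, 2 mM ATP, 10 mM MgCl2, 2 nM fork). Base replacement on the thawed-to-fresh plateau ratio within the higher-yielding order.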